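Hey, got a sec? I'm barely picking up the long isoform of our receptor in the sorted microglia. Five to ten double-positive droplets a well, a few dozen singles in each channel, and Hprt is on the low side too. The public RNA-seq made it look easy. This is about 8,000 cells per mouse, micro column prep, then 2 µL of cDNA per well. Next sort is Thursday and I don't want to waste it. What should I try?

Low Hprt too points to too little input. For Thursday:

1. Sort straight into chilled lysis buffer, such as 350 µL RLT Plus with β-mercaptoethanol, since pelleting loses cells.
2. Elute in about 14 µL and reverse transcribe it all with a processive enzyme, such as SuperScript IV. For spans under about 3 kb, use one receptor primer just downstream of the 3′ assay, plus one for Hprt. Random hexamers undercut linkage by making separate cDNAs.
3. Load 4 to 5 µL per well and merge four wells.

Beforehand, compare 2 and 5 µL of leftover cDNA. If counts don't scale, suspect inhibition and use more wells at 2 µL. Linkage recovery varies between labs, so also check that priming against oligo(dT) on good bulk brain RNA and keep whichever links better.

If Hprt recovers but doubles stay scarce, pool two or three mice. The isoform may simply be rarer than short reads suggested.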